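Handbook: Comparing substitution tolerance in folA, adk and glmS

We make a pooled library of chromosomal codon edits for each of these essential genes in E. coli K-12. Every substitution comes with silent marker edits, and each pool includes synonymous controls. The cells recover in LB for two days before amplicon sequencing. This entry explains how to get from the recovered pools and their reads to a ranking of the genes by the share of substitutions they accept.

1. Treat the recovery reads as a baseline, and check coverage with the synonymous controls. Defective variants can outlast recovery, probably on spare enzyme, and vanish at gene-specific rates. Ranking now could favour whichever gene clears them most slowly.
2. Expand overnight, sample generation zero, and passage three cultures for 15 generations so that lingering variants drop out. Count generations by summing log2(final OD/starting OD).
3. Keep OD600 at or below 0.5 to maintain exponential growth. Transfer roughly 1,000 edited cells per variant to limit chance losses.
4. Sequence generations 0, 5, 10 and 15 at comparable depth per variant, and plot the fraction of edits below ten reads. Extend growth if any gene's curve is still climbing, because 15 generations rests on evidence from few genes.
5. At a shared endpoint where all curves have flattened, divide substitutions present by substitutions designed. Require the silent markers, which suppresses sequencing errors, and report the fall from baseline.
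6. Flag steeply declining survivors and rebuild any catalytic-site survivors, since presence alone does not prove function.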